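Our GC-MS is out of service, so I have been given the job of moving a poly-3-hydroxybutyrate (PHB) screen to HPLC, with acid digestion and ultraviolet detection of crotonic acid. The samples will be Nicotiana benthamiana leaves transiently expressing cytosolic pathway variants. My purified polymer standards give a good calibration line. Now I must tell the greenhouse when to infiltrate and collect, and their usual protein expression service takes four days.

Changing the detector will not make the leaves produce faster. Four days suits reporter proteins, but cytosolic polymer may be undetectable that soon, even from a working pathway. My request will specify infiltration on day 0, fresh identical mixtures into the same marked spots on day 5, and collection on day 13, with controls treated alike. I want damage recorded, with no precautionary early picking. Because this schedule is unoptimised and my assay differs, I will verify that our reference exceeds the pathway-free controls and the HPLC quantification limit before comparing variants.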